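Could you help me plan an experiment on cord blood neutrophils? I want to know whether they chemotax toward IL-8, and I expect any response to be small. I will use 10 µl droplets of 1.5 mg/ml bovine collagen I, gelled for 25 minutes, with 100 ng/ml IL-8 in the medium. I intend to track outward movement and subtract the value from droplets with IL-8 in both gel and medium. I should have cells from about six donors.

Subtracting the uniform control is the customary analysis, but it could hide the small response you are after. Under your conditions, human neutrophils drift slightly outward even with equal IL-8 inside and outside the gel. Check for the same in your cord blood cells. Collagen might adsorb IL-8 and create a weak gradient, in which case you would be subtracting real chemotaxis. Alternatively, geometry or fiber alignment might bias moving cells, making subtraction correct. Neither account is established.

I suggest the following plan, which is workable but has not been shown to be more accurate.

1. Make four conditions from each donor. Put IL-8 in the medium only (gradient), both compartments (uniform), the gel only (reversed) or neither (baseline), always at 100 ng/ml. The last two are the important additions.

2. Start tracking immediately after adding medium and continue for 20 minutes, using one frame interval and analysis window throughout.

3. Calculate speed and outward velocity, which is the mean change in distance from the droplet center per unit time.

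4. Test for increased speed by comparing uniform with baseline. This holds under either account.

5. Judge direction against baseline and reversed droplets, and report the uniform drift separately. Cells following IL-8 should move inward in reversed droplets, which an outward bias cannot cause.

6. Compare uniform, baseline and gradient outward velocities within each donor. This gives the size of the drift without identifying its cause. If it is consistently negligible beside the gradient response, keep your subtraction. Otherwise report both gradient minus baseline, which may overstate chemotaxis, and gradient minus uniform, which may understate it.

If the gradient response clearly exceeds the uniform drift at similar cell speeds, conclude that the cells chemotax. If the answer changes with the control, make that claim only when reversed droplets show consistent inward movement, and otherwise report the result as unresolved.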